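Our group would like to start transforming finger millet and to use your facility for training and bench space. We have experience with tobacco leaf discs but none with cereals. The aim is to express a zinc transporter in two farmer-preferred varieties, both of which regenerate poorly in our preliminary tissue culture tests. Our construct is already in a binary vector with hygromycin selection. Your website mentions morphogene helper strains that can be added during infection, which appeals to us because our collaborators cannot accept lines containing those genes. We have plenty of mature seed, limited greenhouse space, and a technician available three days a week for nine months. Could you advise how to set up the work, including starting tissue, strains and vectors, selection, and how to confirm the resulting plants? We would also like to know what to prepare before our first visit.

I'd use mixed infection on seed-derived embryogenic callus, which avoids growing donor plants. Nine months could deliver confirmed T0 plants, but T1 seed may take longer. Treat these as starting conditions.

1. Spend two months optimising regeneration. Compare mature seeds and seedling shoot apices on MS with about 2 mg/L 2,4-D and 0.5 mg/L kinetin, including a responsive variety.
2. Test hygromycin at 10 to 50 mg/L, choosing the lowest dose that stops untransformed growth.
3. Put your binary and the Wus2 or Wus2/Bbm helper into separate cultures of one strain, such as EHA105. The helper should lack hygromycin resistance and drive Wus2 from a strong promoter, such as maize PLTP. Wus2 must stimulate neighbouring cells that received only your construct, so the weak Axig1 promoter used in single-vector systems may yield nothing. The best promoter for finger millet callus is uncertain, so confirm that the helper increases transgenic shoots before scaling up.
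4. Pilot 9:1 and 4:1 trait-to-helper mixtures at OD600 0.5 with 200 µM acetosyringone. Include reporter, no-helper and uninfected controls.
5. Co-cultivate for three days at 22°C, rest for a week on timentin, then select and regenerate. If callus responds poorly, try seedling leaf bases.
6. Confirm the insert, copy number and expression. Helpers can co-integrate, so screen for morphogenes and backbone by PCR, then recheck T1 plants.

Before visiting, send us your plasmid map, culture results and preferred dates, and arrange biosafety and material transfer approvals. Check that your promoters work in cereals, bring germination-tested seed, and ask whether your collaborators accept lines whose morphogenes were removed by segregation.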